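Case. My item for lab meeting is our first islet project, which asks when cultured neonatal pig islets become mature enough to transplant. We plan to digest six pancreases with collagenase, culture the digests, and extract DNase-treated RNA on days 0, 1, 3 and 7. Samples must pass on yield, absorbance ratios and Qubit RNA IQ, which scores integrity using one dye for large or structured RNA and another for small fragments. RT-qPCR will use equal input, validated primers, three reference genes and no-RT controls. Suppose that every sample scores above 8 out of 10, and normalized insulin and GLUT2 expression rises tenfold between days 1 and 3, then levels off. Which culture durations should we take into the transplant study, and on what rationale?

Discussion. The recorded quantity is amplifiable insulin or GLUT2 RNA relative to reference transcripts in the whole digest. It can rise because each beta cell expresses more, because beta cells supply more of the RNA, or because the target messages survive extraction better. Only the first suggests maturation.

Genomic DNA, loading and primer performance are poor explanations, given DNase treatment, no-RT controls, equal input and validation. One unstable reference gene is also unlikely to produce a tenfold change when three are used.

Cell composition is a stronger candidate. It is established background that neonatal pancreatic digests are largely exocrine and lose much of their acinar tissue in early culture. Removing those RNA-rich cells would raise both markers together, then produce a plateau, even if no beta cell changed. Reference genes expressed by every cell cannot correct for this.

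Acinar cells also carry abundant RNase, so degradation should be worst in the earliest samples. Scores above 8 seem to exclude that, but the score reflects dye binding rather than length. Nicked ribosomal RNA can remain folded and may still bind the dye for large or structured RNA while messenger RNA is badly cut. Yield and absorbance would miss this too. Normalization cancels damage only if targets and references suffer equally. Degradation therefore remains a risk, and it would fade on the same schedule as the apparent maturation.

The rise could thus largely reflect exocrine clearance, and the plateau gives no assurance that glucose responsiveness has stopped developing. It is quite clear that these data cannot establish maturity at day 3, although the contribution of each mechanism is uncertain. Before the curve is presented, leftover RNA should be sized by electrophoresis to see whether the early points are usable.

The transplant study should take both day 3 and day 7, with grafts matched for beta-cell number using cell counts and insulin staining. Day 3 is the earliest plausibly cleared preparation, day 7 is the likelier to be mature, and graft function should decide between them.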